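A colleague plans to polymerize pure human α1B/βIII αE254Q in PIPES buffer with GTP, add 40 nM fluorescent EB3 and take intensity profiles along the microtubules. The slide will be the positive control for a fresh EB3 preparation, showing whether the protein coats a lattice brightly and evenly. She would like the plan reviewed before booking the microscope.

Go ahead with pure αE254Q. This mutant causes trouble when it must reproduce normal cap assembly, because it grows and nucleates too quickly and curves more with EB3. Such work calls for 20% Q with 80% αE254N. Her slide, however, is a positive control for binding, and pure Q provides a stable lattice that binds EB3 tightly and uniformly. How quickly that lattice formed has no bearing on her question. She should book the microscope and collect the profiles as planned.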